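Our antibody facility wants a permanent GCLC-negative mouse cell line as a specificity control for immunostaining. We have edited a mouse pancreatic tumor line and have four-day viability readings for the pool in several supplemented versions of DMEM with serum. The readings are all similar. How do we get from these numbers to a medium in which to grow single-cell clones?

A four-day reading reflects brief survival among neighbors, whereas a clone requires one cell to keep dividing for weeks. The choice of medium follows from that difference.

First, wild-type cells partly sustain knockouts, so similar readings from a pool cannot rank the media.

Second, a supplement must address the actual cause of death. GCLC-null pancreatic cancer cells die mainly through apoptosis, so blocking ferroptosis leaves most of the problem untouched.

Third, supplying a derivative does not guarantee replenishment. Glutathione ethyl ester can leave the cells depleted.

Fourth, rescue must last. Plain glutathione carries knockouts through four days, but they scarcely form colonies unless β-mercaptoethanol accompanies it.

Therefore, clone and maintain the cells in 3 mM reduced glutathione (0.92 mg per mL of medium, freshly dissolved) with 100 µM β-mercaptoethanol, and keep the slow colonies.

The evidence covers few lines and labs disagree, so verify this in your mouse cells. Plate 1,000–3,000 confirmed knockouts per 60 mm dish, and compare each candidate medium with the combination by colony counts on days 10 and 17.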